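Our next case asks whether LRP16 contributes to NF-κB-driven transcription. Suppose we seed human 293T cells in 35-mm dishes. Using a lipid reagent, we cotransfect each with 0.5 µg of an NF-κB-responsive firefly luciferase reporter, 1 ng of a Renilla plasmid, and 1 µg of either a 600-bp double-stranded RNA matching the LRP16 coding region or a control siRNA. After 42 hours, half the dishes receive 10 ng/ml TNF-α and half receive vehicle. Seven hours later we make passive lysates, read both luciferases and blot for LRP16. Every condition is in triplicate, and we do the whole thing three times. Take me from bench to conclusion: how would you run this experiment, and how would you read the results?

We start with the silencing reagent, because its length decides whether the experiment can be interpreted. Long double-stranded RNA works well in flies and worms, but human cells treat it as a sign of viral infection. A 600-bp duplex can activate PKR, which inhibits translation, and the OAS–RNase L system, which degrades RNA. Innate RNA sensing can also activate NF-κB, the very pathway we are measuring.

Could 293T cells let us get away with it? Some of their innate sensing is weak, but they retain PKR, and we are delivering a microgram of duplex into the cells about two days before lysis. The short control siRNA will largely escape these responses, so the two groups differ in much more than LRP16. Firefly could rise through NF-κB activation or fall through translational shutdown. Renilla may fall too, and dividing by it cannot remove an effect on NF-κB itself. Even a weaker LRP16 band could reflect general suppression, and replication would only reproduce the ambiguity.

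We therefore replace the long RNA with two independent siRNAs of about 21 nucleotides, each at roughly 10–20 nM, alongside a non-targeting siRNA at the same concentration. We keep the reporters, the 42-hour wait and the seven-hour TNF-α or vehicle treatment. We confirm knockdown against a loading control, check that raw Renilla is comparable between groups, and calculate firefly over Renilla for each dish. We then average the triplicates and compare basal activity and TNF-α induction across the three independent experiments.

If both siRNAs reduce induction and an siRNA-resistant LRP16 construct restores it, we conclude that LRP16 contributes to TNF-α-driven NF-κB transcription. Unchanged induction despite good knockdown argues against a major role under these conditions. With the original 600-bp RNA, however, we could not attribute a change in either direction to LRP16.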